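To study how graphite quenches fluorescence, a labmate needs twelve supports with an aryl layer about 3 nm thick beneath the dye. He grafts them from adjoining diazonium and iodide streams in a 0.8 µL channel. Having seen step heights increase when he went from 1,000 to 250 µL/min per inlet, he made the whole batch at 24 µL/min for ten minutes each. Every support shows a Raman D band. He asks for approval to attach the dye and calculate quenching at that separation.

Hold the dye, because the separation has not been established. His production setting gives a residence time of one second, calculated as volume divided by both flows together. Iodine formed alongside the aryl radicals can build up in that time and consume them. His supports may carry only about 1 nm, and he would then assign the quenching to a distance roughly three times too large. The D band shows attachment but cannot establish multilayer height.

He should first scratch a support to bare graphite and measure the step by atomic force microscopy where he will collect fluorescence. If it is thin, he should graft fresh pieces at 60, 120 and 240 µL/min per inlet for equal times and compare that same spot. These flows surround 0.2 seconds of residence, a tentative optimum that needs checking in each channel.

He can then remake the batch at whichever flow gives the most film, allowing around two hours per support because later layers grow slowly. The quenching calculation should use the measured heights.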